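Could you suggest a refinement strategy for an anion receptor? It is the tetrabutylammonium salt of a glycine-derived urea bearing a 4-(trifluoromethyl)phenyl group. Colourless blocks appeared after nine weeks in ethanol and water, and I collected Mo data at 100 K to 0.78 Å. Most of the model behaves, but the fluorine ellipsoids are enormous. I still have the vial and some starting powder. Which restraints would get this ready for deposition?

Check whether that group is still CF₃ before restraining it. During weeks in aqueous ethanol, a CF₃ para to NH in a basic salt can hydrolyse to COOH. Split, restrained fluorines could hide this while adding ten nonexistent electrons.

Delete the fluorines, refine everything else and inspect the difference map. Two peaks about 123° apart around a planar carbon indicate carboxyl, with distances near 1.21 and 1.31 Å for an acid or 1.25 Å each for carboxylate. CF₃ gives three peaks at 1.33 Å, about 106° apart, or a ring.

Next, run high-resolution negative electrospray spectra of the liquor, washed crystals and starting powder separately. Conversion lowers the mass by 23.998 Da.

If you find carboxyl, refine two unrestrained oxygens and locate any proton using the map, bond lengths and O···O contacts of 2.5–2.7 Å. Recount the cations and deposit it as a different compound. If fluorine is supported, use two restrained CF₃ orientations.

Evidence for this reaction is sparse and its rate is unknown, so let your own sample decide.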